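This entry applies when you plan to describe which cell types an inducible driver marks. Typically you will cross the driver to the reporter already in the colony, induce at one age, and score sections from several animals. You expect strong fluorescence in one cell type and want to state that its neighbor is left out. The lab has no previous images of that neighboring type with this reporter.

1. Induce a control group when the neighboring type should be abundantly tagged. Counts across induction times with a broad nuclear Cre reporter are one way to find that age. Brightness in other cells is no substitute: TRE-tdTomato-sypGFP lights up accessory olfactory bulb neurons while barely showing tagged main bulb mitral cells. Other tissues and lines might behave similarly.

2. Inspect the control with your usual staining and imaging, including axons if you map projections. A reporter that cannot show the cells fails this test, whether the fault turns out to be silencing or weak detection.

3. If the control fails or is unavailable, repeat the tracing with a reporter that displays those cells. Hold driver, dose and timing constant so that differences belong to the reporter. Extra animals with the first line would only repeat any omission.

4. Read both reporters together, since the second may undercount other types.

5. Write "spared" when the cells are absent with a reporter shown to display them. Until then, list only the types detected.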